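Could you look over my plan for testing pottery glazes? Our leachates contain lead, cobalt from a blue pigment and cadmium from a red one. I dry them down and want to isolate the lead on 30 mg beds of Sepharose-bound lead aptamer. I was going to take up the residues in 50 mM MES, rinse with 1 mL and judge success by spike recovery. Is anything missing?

Loading in a mild buffer and checking a spike is customary, but it can give excellent recovery with little recognition. In MES, even unrelated DNA retains lead, and your pigment metals will separate poorly.

The changes that matter most are switching to 5 mM MgCl₂ at pH 6.0, with no MES, and extending the rinse to 5 mL. Together they suppress binding that does not depend on sequence.

Chill the solutions to 4 °C. Equilibrate with 5 mL, apply your residue in 1 mL after verifying its pH, and then rinse. Recover the lead using room-temperature 1 mM EDTA at pH 6.0, letting each of three 250 µL additions stand for seven minutes.

Begin with 30 ng of each metal and include a bed bearing alternating guanine and thymine. Analyse flow-through, rinse and eluate for all three elements. Aim for around 80% lead recovery, near 10% on the control, and under 15% carryover of either pigment metal. Then confirm this with real residues, whose leftover salts could alter selectivity. Any copper from green glazes will follow the lead.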